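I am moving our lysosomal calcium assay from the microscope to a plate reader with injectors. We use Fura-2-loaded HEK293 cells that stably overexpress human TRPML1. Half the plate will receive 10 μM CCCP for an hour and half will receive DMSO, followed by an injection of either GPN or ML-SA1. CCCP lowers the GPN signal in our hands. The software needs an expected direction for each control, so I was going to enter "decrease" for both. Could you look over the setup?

Enter "decrease" for GPN and, provisionally, "increase" for ML-SA1. GPN roughly reports stored Ca²⁺, whereas the ML-SA1 peak reflects how far release outpaces clearance. Release scales with channel number × open probability × driving force. Oxidants generated during CCCP treatment keep TRPML1 more active, which partly drains the store but also strengthens the response to agonist. The gain in gating can outweigh the loss of Ca²⁺ even in an overexpressing line.

1. Give GPN and ML-SA1 to separate wells in Ca²⁺-free buffer with 1 mM EGTA.
2. Titrate ML-SA1 to a submaximal dose, and read fast enough to catch the peak.
3. Subtract baselines, then divide the CCCP peak by the DMSO peak for each probe.
4. Take a GPN ratio below one with an ML-SA1 ratio above one as suggesting a sensitized, tonically active channel. Do not reject those wells.

Set numerical limits from your own pilot plate, since saturating agonist or nearly empty stores can erase the increase. The leak is an inference, so confirm channel activation by whole-endolysosome patch clamp.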